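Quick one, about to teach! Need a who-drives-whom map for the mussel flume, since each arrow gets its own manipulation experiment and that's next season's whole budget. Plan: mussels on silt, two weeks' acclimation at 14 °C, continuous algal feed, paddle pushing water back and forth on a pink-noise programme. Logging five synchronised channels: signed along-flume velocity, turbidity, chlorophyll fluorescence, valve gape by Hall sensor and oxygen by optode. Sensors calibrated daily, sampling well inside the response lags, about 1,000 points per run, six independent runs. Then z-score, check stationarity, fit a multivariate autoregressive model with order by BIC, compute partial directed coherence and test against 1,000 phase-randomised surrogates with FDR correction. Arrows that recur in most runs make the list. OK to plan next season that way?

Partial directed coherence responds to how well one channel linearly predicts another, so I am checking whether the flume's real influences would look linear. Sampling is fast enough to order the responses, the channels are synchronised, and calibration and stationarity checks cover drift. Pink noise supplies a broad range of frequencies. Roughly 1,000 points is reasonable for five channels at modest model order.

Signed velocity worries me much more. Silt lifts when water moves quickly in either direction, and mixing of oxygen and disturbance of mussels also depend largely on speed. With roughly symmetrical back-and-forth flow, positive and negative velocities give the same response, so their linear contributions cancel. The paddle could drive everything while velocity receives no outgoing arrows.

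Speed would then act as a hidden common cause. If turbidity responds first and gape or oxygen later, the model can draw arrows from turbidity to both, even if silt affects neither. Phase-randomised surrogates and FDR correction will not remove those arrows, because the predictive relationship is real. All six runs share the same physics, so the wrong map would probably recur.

How can I tell real arrows from these proxies? Bed stress goes roughly as velocity squared, but silt and mussels may have thresholds, so I need a comparison that assumes no response shape. Linear maps do not always fail badly, and the evidence is mixed, so I would make two checks before spending.

First, run partial mutual information on mixed embedding (PMIME) on each recording. Set the maximum lag beyond the slowest response. For each target, keep adding the lagged variable that gives most new information about its future, stopping when the gain is insignificant. The selected channels are its drivers. If the linear map is much denser and disagrees, all of it is suspect.

Second, since PMIME can also fail, simulate known networks with the flume's spectra and 1,000 points, about 100 times each with linear, quadratic and band-limited coupling. Count how often each method draws every edge. Budget only for recurring arrows from a method that finds real edges and holds absent ones near the significance level, leaving the rest unresolved.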